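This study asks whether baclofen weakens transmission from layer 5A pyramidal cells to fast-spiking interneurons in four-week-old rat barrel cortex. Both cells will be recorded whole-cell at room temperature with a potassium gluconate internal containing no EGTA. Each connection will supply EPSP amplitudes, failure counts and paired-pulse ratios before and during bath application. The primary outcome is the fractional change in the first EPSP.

Baseline will comprise 50–100 sweeps, confirmed flat, beginning 30 minutes after pyramidal break-in. Presynaptic dialysis appears to increase release here even without chelator, nearly doubling EPSPs while lowering failures and paired-pulse ratio, so an earlier baseline could conceal inhibition.

Untreated 50-minute recordings will establish the plateau, since the stability of layer 2/3 connections does not transfer. Because evidence for the source is sparse, we will hold each partner for at least 45 minutes in separate experiments and replace the other. Timing will follow the cell whose replacement restarts growth.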